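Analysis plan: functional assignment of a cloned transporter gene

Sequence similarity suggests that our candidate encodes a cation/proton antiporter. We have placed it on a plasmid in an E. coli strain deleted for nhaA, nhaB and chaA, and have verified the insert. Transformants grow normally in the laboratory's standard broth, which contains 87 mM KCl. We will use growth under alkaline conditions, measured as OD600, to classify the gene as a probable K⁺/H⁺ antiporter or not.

The primary endpoint will be OD600 after 24 hours at 37 °C, at pH 8.0, with no added KCl. Standard broth is unsuitable because its potassium lets even vector-only cells grow at pH 8.0, while moving to pH 8.5 can suppress true positives.

Each litre will contain 10 g tryptone, 5 g yeast extract and 100 mM HEPES–Tris, without KCl, NaCl, KOH or NaOH. Precultures grown without added KCl at pH 7.0 to OD600 1.0 will be inoculated at 1%. Earlier readings will not count, because rescue may begin late.

A run is valid only if every strain grows at pH 7.0, a known K⁺/H⁺ antiporter rescues at pH 8.0, and neither the empty vector nor a Na⁺(Li⁺)-only antiporter does. These conditions have little validation and ingredient batches vary, so after an invalid run we will test small steps from pH 7.5 to 8.5 and adopt the mildest that separates the controls.

Negatives will be retested with 87 mM KCl in case potassium affinity is low. Positives will require confirmation by acridine orange dequenching in everted vesicles with sodium-free KCl.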